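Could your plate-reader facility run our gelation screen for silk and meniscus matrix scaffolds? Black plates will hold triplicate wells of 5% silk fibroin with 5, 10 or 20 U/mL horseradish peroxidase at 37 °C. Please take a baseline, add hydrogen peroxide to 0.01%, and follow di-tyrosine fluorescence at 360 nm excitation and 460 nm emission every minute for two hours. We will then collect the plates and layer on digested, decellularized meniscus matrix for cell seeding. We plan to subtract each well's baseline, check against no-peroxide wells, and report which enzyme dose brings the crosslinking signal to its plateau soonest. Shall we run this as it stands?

The wavelengths catch my eye first. Di-tyrosine is best excited near 315 nm and emits near 410 nm, so 360/460 sits on the shoulders of its spectra. The bands are broad, though, and ordinary filters have appreciable bandwidth. Silk at 5% contains roughly 30 mM tyrosine, so crosslinking even a small fraction should provide ample signal. Reduced sensitivity matters little when the question is when a curve levels off.

Could something else supply the fluorescence? Collagen-rich meniscus matrix would fluoresce in this region, but it goes on after the readings finish. Silk's own background and the enzyme's small contribution are handled by the individual baselines, while the no-peroxide wells will reveal drift. Scattering from beta-sheet formation usually develops much more slowly than this reaction, so I expect little interference within two hours.

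Next I consider the peroxide. At 0.01% it is about 3 mM, well below the tyrosine concentration, so the plateau may reflect peroxide running out. Some enzyme inactivation is also possible, but these are ordinary conditions for making silk gels, and every dose receives the same peroxide. Either effect would matter more if the plateau were being taken as complete tyrosine conversion or as a measure of stiffness. The stated comparison is only how soon the crosslinking signal plateaus, which the assay measures directly.

As for timing, I expect the reaction to take minutes to tens of minutes, so readings every minute should resolve it. A low dose still rising at two hours would simply rank as slowest. Peroxide consumption and the later matrix overlay also make harm to the seeded cells a small concern.

I see nothing likely to distort the ranking, and my expectation is that 20 U/mL will plateau first. Yes, I would run the screen as it stands.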